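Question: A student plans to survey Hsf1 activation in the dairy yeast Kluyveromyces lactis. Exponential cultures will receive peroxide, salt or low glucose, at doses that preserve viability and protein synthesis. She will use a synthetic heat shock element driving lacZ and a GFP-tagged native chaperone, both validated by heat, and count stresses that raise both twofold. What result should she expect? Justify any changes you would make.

Model answer: Cells too damaged to make reporter would be the usual concern, but the chosen doses exclude that. More important is that two indirect measures, qualified under one condition, must coincide under new ones. Outputs of a shared regulator can respond unequally to different inputs, perhaps because separate pathways favour different promoters. A rule requiring both keeps only their overlap.

In Saccharomyces cerevisiae, HSE-lacZ can respond to peroxide but scarcely to starvation, and tagged Hsp26 and Btn2 to starvation but scarcely to peroxide, although all respond well to heat. If her pair behaves similarly, she will count too few stresses, possibly none, and wrongly call Hsf1 specific to heat. This is only a suspicion in K. lactis, since even the S. cerevisiae findings differ among laboratories.

She should check by piloting both reporters against all three stresses, at several doses and times, dividing each signal by its matched mock. Each stress should be assigned whichever reporter responds reproducibly, even below twofold, and a response from either should count as a candidate. She should then test Hsf1 dependence by mutating the heat shock elements in the responding promoter, especially the native one, which other factors may also drive.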